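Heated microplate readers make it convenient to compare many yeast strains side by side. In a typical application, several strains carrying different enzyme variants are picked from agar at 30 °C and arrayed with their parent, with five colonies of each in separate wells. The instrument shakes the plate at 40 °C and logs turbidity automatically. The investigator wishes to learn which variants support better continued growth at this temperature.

Most people would run one plate overnight and compare the curves. Yet a useful variant can match its parent for the first day or two of heat, however often the wells are read. Treat that plate as the first of about seven. Every 24 hours, record each well's OD600, corrected for blank and path length, and seed a fresh plate at 0.1, transferring 0.1 × final well volume / measured OD600. Keep every plate at 40 °C. When the daily endpoints stop drifting, compare strains using each lineage's average over the last three plates.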